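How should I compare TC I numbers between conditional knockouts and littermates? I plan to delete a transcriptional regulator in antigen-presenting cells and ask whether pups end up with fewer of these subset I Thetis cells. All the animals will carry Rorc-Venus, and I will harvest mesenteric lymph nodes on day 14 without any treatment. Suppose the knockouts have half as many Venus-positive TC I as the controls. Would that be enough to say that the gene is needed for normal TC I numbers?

No, because that count can fall without a single cell being lost. In mesenteric nodes of two-week-old mice, about 40–50% of TC I already show no Rorc-Venus signal, despite being TC I by transcriptome. If your deletion lowers reporter expression, more cells will slip below the Venus boundary and appear to have vanished. You need a count that does not depend on RORγt.

Process both genotypes in the same way:

1. Prepare each pup's nodes separately, and add a known number of counting beads before acquisition.
2. Gate live single cells. Requiring CD45 is sensible, as neural cells and some stromal cells also express NCAM1.
3. Exclude cells positive for any of TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 and Ly6C. Exclude Siglec-F-high cells as well.
4. From the remainder, take cells that are MHCII-high and NCAM1-positive. It is NCAM1 that tells TC I apart from conventional dendritic cells.
5. Calculate cells per pup as gated events × (beads added ÷ beads recorded) ÷ the fraction of the suspension stained.
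6. Only now look at Venus, and record the positive and negative fractions for each animal.

If the total holds steady while cells shift into the negative fraction, the result points to altered reporter expression. If the total drops, you have evidence for fewer TC I. Both changes can occur together, which is why you should show the total and the split.

Don't substitute RORγt-Cre fate mapping, which leaves most reporter-negative TC I unlabelled. The likely reason is that their expression is too weak or brief to register, though they may never have expressed RORγt. Don't simply double the Venus-positive count either, because that assumes the very proportion your knockout might change. Run the genotype comparison on the totals from step 5.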